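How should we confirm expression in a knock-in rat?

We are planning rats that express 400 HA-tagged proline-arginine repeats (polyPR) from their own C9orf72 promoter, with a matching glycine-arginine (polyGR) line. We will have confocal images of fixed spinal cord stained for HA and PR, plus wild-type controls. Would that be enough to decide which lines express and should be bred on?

Best answer: Specific staining above wild type would confirm expression, but a blank slide would not justify dropping a line. In one heterozygous mouse line of this design, both stains miss polyPR at six months, yet the mice make it and eventually lose motor neurons. The cause is unresolved. Treat this as something to check for in your rats.

Keep part of each cord unfixed. Homogenize it in RIPA with 2% SDS and inhibitors, sonicate, and spin at 13,000g for 20 minutes at room temperature. Run the supernatant in a Meso Scale Discovery sandwich immunoassay with anti-PR PR32B3 at 2 µg/ml for both capture and detection. Wild-type lysate sets background, and polyGR lysate tests specificity. This works in mice, though it has not been shown to outperform staining at the same age.

Stain the remaining tissue alongside polyGR sections for HA and, ideally, known aggregates for PR. If both methods are negative, check the transcript, repeat integrity and assay sensitivity. If lysate alone is positive, record "expressed, localization unknown" and keep breeding.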